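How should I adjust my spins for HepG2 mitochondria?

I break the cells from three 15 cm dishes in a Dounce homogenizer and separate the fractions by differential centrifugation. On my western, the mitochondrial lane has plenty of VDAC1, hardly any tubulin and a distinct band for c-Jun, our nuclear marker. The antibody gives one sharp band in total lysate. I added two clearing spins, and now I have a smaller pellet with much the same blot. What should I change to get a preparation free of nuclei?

You may already have one. Probe for histone H3 before changing anything else.

In HepG2 cells, some c-Jun resides in mitochondria, where it binds mitochondrial DNA. So does Jun-D. Both can appear in fractions with no detectable H3, and further spins will cost you material without removing protein that belongs to the organelle. Your sharp lysate band says nothing about where in the cell that protein lives. H3 is a structural part of nuclear chromatin, so it follows the material you want to exclude. Buy or borrow the antibody if necessary.

If you saved your fractions, start at step 3.

1. Spin the homogenate at about 720 × g for 7 minutes, and keep the nuclear pellet.
2. Transfer only the top 70% of the supernatant and spin it at 10,000 × g for 12 minutes. Keep the mitochondrial pellet and the cytosolic supernatant.
3. Run the same amount of protein from all three fractions, about 15–20 µg. H3 migrates near 17 kDa, so stop before the dye front runs off, and preferably transfer to a 0.2 µm membrane.
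4. Probe for H3, VDAC1 and tubulin. Look at the nuclear lane first, because a blank elsewhere counts only if H3 is strong there.
5. Accept the mitochondria if VDAC1 is enriched, tubulin is faint, and H3 is absent or barely visible on a long exposure. A c-Jun band does not change that verdict.
6. If H3 is obvious, repeat the slow spin or homogenize more gently next time.

Don't substitute CREB, STAT3, RelA, MEF2D, estrogen receptor beta or the glucocorticoid receptor, since all have been reported in mitochondria too. Also remember that these three markers leave endoplasmic reticulum and other co-pelleting organelles untested.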